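A microscopist would naturally assume that a protein which stays diffuse cannot bind membranes. However, an LC3 mutant lacking its lipid attachment can stay diffuse in stimulated normal cells and still form spots in cells that cannot lipidate any LC3. Native LC3 may simply outcompete it. A candidate tested among rivals can hide what it could do alone.

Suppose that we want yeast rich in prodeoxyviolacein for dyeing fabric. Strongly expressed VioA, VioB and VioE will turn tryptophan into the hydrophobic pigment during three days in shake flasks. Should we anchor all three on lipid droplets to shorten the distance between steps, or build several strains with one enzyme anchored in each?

The first design also places a candidate among rivals.

- The LC3 mutant matches VioE, whose substrate most favors oil.
- Native LC3 matches anchored VioA and VioB.
- The target membrane matches the limited droplet surface.
- Missing spots match weak color, wrongly blamed on anchoring itself.

The microscopist can abolish the rival form, whereas we need all three activities and can only relocate them.

Take the second route. Anchored enzymes seem to crowd one another, and a group can make much less dye than its best member anchored alone. Begin with VioE, testing inward and outward orientations. Then try VioA facing outward, since turning it inward can abolish production. Leave the others cytosolic each time. Some groups co-anchor without loss, so pair the successful fusions afterward, and measure their pigment against the best single fusion.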